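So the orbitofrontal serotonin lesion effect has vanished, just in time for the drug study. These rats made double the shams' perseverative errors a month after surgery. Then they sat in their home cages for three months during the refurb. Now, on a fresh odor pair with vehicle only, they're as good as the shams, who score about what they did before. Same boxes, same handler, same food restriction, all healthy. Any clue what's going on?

My bet is that serotonin fibers have regrown. A local lesion largely spares the raphe cell bodies, and orbitofrontal serotonin can be back at sham levels by about three months. Compensation despite continued depletion comes next, then an easier odor pair or practice masking the deficit.

1. Hold the drug study and run one reversal with a harder pair, although unchanged sham scores argue against an easier task.
2. Measure orbitofrontal serotonin or transporter staining in three or four rats per group, against any early tissue. Near-normal values favor regrowth and don't mean the lesion failed, while persistent depletion favors compensation.
3. Unless both the deficit and depletion are still there, use a fresh cohort, pretrained and drug-tested about two to six weeks after surgery. Verify depletion during that window in separate lesioned rats and shams. Relesioning is a fallback if fibers have returned, but adds damage and complicates interpretation.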